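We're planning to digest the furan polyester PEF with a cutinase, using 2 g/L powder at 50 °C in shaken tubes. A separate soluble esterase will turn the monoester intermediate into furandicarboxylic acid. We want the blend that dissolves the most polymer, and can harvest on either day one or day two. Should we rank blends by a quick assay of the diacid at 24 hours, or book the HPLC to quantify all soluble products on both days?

Best answer. Your second enzyme changes the form of the product as well as, potentially, its amount, and those effects run on different clocks. Converting an intermediate improves purity straight away. It speeds the upstream step only when enough intermediate would have gathered to inhibit it, and meanwhile the extra protein may get in the way.

The quick assay could therefore favour a blend that makes plenty of diacid from monoester while dissolving less PEF. It would also tell you nothing about which blend leads on day two.

This can happen with PET. Free MHET hydrolase, the corresponding helper, can lower conversion at 24 hours from the smallest doses upward while purity rises. An optimum near one helper per three hydrolases may appear only around 48 hours. The helper may cover the hydrolase's substrate cleft or compete for the plastic, but neither is established, and other groups' results are mixed. For PEF, treat it as a possibility to check.

Book the HPLC. Keep the cutinase constant and run esterase-to-cutinase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, quenching samples every 12 hours through 48. Add up the moles of diacid, monoester and diester, and divide by the esterase-free sum from the same hour. Anything below one is a net loss, however pure. Select dose and harvest day together, then confirm that combination in an independent series.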